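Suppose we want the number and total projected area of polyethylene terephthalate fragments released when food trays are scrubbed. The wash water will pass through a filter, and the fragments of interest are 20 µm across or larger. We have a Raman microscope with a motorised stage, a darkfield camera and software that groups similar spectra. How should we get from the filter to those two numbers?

Most people would map the whole filter quickly and count the patches that cluster as polymer. Consider what that measures. With step size s and n points assigned to polymer, the area is n × s². A fragment is counted only if a point lands on it and that point's spectrum is classified correctly, so covering the field does not ensure a full count.

For polylactide, fast maps can miss about half the particles and give much less area than optical targeting. Weak spectra are probably responsible, but the remedy would be the same if grid spacing were to blame: obtain outlines without relying on the map.

1. An image supplies those outlines. Touching fragments merge, so load the filter sparsely, hold it flat and photograph it in darkfield.

2. Very small objects are undercounted, so require more than 50 pixels per fragment. For diameter d and pixel width p, this gives πd²/(4p²) > 50, or p below about d/8. Here, 2 µm per pixel suffices.

3. Apply an adaptive Gaussian threshold twice, with windows above 49 pixels for large fragments and above 9 for small ones, scaled to the resolution. Tune it against hand-marked counts, areas and Feret diameters. It finds more real particles than a global Otsu threshold, along with more false positives.

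4. Each outline now needs only an identity. Collect about 20 seconds of signal near its centre and search a library, listing failures as unidentified.

5. Count the confirmed fragments and estimate their total area as their summed pixels multiplied by p².

None of this tells us how much our own map would lose. Findings vary among laboratories, and tray fragments might fare better than polylactide. We therefore overlay our usual map on a few uncrowded fields measured as above and compare counts and outlines. We will map the remaining filters if the agreement meets our needs, and use the five steps if it does not.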